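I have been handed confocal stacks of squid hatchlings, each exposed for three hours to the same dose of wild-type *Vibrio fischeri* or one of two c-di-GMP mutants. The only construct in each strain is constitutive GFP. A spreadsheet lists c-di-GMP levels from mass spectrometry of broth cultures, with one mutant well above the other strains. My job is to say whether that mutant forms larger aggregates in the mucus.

Ordinarily I would outline the fluorescent aggregates and compare areas, which can mislead when the label is a c-di-GMP biosensor. The strain that induces such a sensor most may aggregate poorly in the host, spoiling both readouts, so sizes must come from separate animals with a plain label. These strains, though, carry only constitutive GFP, and c-di-GMP was measured in extracts. There is no sensor to induce. I will segment the stacks with one consistent rule, include animals without aggregates as zeros, and compare the strains as usual.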